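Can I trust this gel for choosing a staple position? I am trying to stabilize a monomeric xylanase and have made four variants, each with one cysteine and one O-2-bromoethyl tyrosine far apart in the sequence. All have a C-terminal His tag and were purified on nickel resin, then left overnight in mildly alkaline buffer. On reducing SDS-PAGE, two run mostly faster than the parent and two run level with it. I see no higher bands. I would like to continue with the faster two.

Yes, continue with those two and keep your purification as it is.

A nickel preparation can mislead you when the electrophile is chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. With those residues, His-tagged protein can form dimers and oligomers even at a good position, so you would purify it untagged by ion exchange and incubate near pH 8.5 before judging. You are using O-2-bromoethyl tyrosine, which is less reactive and is compatible with His tags. Recloning would solve no problem here, and your C-terminal tag usefully excludes chains that stopped at the amber codon.

A crosslink between distant residues makes the denatured chain more compact, so the faster band is probably stapled monomer. Estimate its share of each lane by densitometry, and confirm it by intact mass, looking for the loss of HBr, about 81 Da. Then measure melting temperature and xylanase activity beside the parent. Base your final choice on those measurements, because a fully closed staple can leave stability unchanged or hinder catalysis.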